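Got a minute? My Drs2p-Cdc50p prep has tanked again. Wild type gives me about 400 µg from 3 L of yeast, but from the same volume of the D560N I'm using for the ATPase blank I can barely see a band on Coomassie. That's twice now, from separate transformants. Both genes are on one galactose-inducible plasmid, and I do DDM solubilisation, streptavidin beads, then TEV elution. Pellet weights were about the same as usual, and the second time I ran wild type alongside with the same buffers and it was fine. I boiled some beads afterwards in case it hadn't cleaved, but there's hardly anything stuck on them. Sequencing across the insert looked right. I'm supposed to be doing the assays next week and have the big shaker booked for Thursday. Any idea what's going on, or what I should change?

It's almost certainly D560N itself. In yeast it sharply lowers expression of both Drs2p and Cdc50p, possibly by weakening their association, though the cause is uncertain. Your parallel wild type and empty beads largely clear the buffers and TEV.

Order primers today for E342Q in the DGET motif. It blocks dephosphorylation instead, keeps Cdc50p and purifies at wild-type levels. It's also a better blank, since a scarce complex brings fewer of any associated contaminants. Check both subunits at small scale before committing 3 L.

Before Thursday, blot equivalent fractions of D560N lysate, membranes, DDM supernatant and flow-through beside wild type, using streptavidin-HRP. A 50 mL induction will do if you kept nothing.

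- If it's already faint in the lysate, as I expect, it's expression or degradation, and changing the purification won't help. Try inducing at 18 to 20 °C and harvesting earlier, but expect to change mutant.
- If it's in the membranes but doesn't solubilise, it's probably aggregating. Try 20% glycerol and added PS during extraction.
- If it's in the flow-through, which is least likely, bind for longer with more beads.

For next week, assay wild type with and without PI4P, keeping PS present, and take the difference as Drs2p activity. Add a blank preincubated with beryllium fluoride (about 1 mM BeSO4 and 5 mM NaF with magnesium, minding the toxicity), though this also hits contaminating ATPases. Orthovanadate inhibits Drs2p too weakly at millimolar ATP. Unless the blot shows an easy fix, give Thursday's shaker to wild type.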